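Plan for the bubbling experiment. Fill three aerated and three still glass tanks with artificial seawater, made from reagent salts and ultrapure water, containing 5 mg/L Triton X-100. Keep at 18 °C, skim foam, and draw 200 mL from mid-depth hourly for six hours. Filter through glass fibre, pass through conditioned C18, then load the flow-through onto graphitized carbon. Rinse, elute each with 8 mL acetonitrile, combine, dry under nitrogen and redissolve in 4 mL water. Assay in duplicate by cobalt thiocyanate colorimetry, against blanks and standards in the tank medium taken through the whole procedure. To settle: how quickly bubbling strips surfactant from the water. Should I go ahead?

Sensitivity is the first thing to work out, because cobalt thiocyanate is a fairly insensitive reagent. Each starting sample holds 1 mg of Triton, giving about 250 mg/L in the final 4 mL at full recovery. That should leave room to follow a substantial decline. The starting tank concentration is also far below the critical micelle concentration, so micelles should not complicate the kinetics.

Triton could be lost on the filter, retained on the carbon or left behind on redissolving, and residual salt could affect the colour. However, your standards are made in the tank medium and undergo every step, so they should share those errors. Most of the Triton should be captured on C18 anyway. Reagent salts and ultrapure water leave little other organic material to react, and the blanks cover contamination from the cartridges.

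A subtler mismatch is that Triton is a mixture of ethoxylate chain lengths. Bubbles may favour the more hydrophobic members, leaving a mixture whose colour yield differs from that of the standards. Processing the standards would not correct this. Still, the dominant chains are broadly similar in surface activity and long enough to react, so I would expect a modest distortion, mainly late in depletion, rather than a false picture of the overall rate.

In the tanks, the still controls account approximately for adsorption to glass and any degradation. Skimming limits the return of surfactant from collapsing foam, and mid-depth sampling avoids the enriched surface. Sampling removes about 1.4 L including a starting sample, which would noticeably accelerate stripping only in small tanks.

I would go ahead as planned. I am fairly confident that the difference between aerated and still tanks will give a sound removal rate, understood as loss of Triton equivalents under your particular airflow, tank geometry and skimming routine.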